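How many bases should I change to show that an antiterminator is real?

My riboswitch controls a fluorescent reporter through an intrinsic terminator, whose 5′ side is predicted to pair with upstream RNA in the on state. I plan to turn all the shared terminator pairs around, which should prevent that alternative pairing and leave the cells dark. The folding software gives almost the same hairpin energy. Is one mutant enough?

Make a series, because that mutant could come out bright even if your model is correct. Turning around just four pairs at the loop end can compromise termination while complementarity, GC content and the U-tract stay the same. A good predicted energy doesn't exclude this.

Start at the loop end of the shared segment and turn around one pair, then two, then three, and onward. Repeat from the other end. Don't skip sizes, since perhaps only the two- or three-pair versions will be useful.

Above all, clone each mutant and the wild type again without the aptamer, removing the upstream antiterminator strand too. Calculate readthrough as (F − B)/(C − B), with F the fluorescence of that construct, B the cell background and C a matched terminator-free reporter. Keep mutants near wild-type readthrough, then look for the smallest whose full switch is dark both with and without ligand.

The figure of four rests on thin evidence and its cause is unsettled, so let these controls show what your hairpin tolerates.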